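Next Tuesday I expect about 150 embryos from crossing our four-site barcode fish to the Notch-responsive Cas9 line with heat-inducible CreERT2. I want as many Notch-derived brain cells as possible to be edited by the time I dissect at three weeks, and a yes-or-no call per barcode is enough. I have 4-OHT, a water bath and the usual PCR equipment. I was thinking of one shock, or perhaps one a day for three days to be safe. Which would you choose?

I'd choose neither. Expect a single shock to leave around four in five mappable brain barcodes untouched, and three spread-out shocks to look much the same on a gel. An early shock followed by closely spaced pulses gets around four in five edited among marker-positive fish. Each pulse may supply CreERT2 only briefly, though total time at 37°C could matter more, so follow the entire schedule.

On Tuesday, at 8 hours post-fertilization, warm the embryos to 37°C for 35 minutes. Keep them in 10 µM 4-OHT at 28.5°C overnight.

On Wednesday, at 24 hours, transfer barcode carriers individually to PCR tubes with 100 µl of 10 µM 4-OHT in embryo medium. Set your thermocycler for 16 rounds of 37°C for 25 minutes and 28.5°C for 45 minutes. Return after round four to refresh the drug.

On Thursday, when the program ends, give them four hours at 28.5°C in dishes of 10 µM 4-OHT, then raise the ones showing the Cas9 marker.

You'll get more deletions spanning several sites, but these suit a yes-or-no call. Reserve the thermocycler for Wednesday and overnight.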